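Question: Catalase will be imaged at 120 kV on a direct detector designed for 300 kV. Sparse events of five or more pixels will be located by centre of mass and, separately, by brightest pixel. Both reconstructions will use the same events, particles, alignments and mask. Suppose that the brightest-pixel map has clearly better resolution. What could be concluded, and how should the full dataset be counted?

Model answer: Unequal particle quality or refinement cannot explain the difference, because particles and alignments are shared.

The comparison is between a mean and a peak as markers of where a signal started. A low shoulder on one side moves a mean while leaving the peak alone. Here the peak is the brightest pixel, and the shoulder is probably backscattered charge, so centroid counting would understate the detail the detector had captured.

One could conclude that brightest pixels locate these large events better, as expected at 120 kV. The result would not prove backscattering, nor extend to small events, where the methods perform similarly.

Nor would it make the brightest pixel the best rule, since preserving the footprint does better still on the one detector model characterised. After confirming that here, count events under five pixels at their sub-pixel centroids, and give each remaining event one count in total, at 1/N in each of its N pixels.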